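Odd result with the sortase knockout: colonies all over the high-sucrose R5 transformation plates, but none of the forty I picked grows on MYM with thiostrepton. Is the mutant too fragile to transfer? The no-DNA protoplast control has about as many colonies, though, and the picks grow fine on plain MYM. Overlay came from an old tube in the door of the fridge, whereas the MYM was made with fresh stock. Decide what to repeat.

Repeat the transformation with fresh thiostrepton in the overlay. Equal numbers on the no-DNA control mean selection failed, most likely because the old tube had gone off, so your picks are almost certainly untransformed. Their healthy growth on plain MYM argues against fragility.

Make a fresh 50 mg/mL stock in DMSO and freeze aliquots. Overlay after 16 to 20 hours of regeneration, dosing for 50 µg/mL across the whole plate volume. Include no-DNA and known-plasmid controls, and for a suicide construct use unmethylated, alkali-denatured DNA if your strain restricts methylated DNA.

Meanwhile, replica plate the original plates onto fresh thiostrepton MYM, since a few real transformants may be hiding there. Check any survivors by PCR, remembering that resistance alone may only mean a single crossover.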